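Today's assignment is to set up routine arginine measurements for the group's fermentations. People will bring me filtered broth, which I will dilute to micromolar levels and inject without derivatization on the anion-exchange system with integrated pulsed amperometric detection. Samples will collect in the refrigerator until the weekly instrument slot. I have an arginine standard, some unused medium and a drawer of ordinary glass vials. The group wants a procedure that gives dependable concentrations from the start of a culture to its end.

The usual approach is to calibrate with fresh standards, inject a fresh blank and accept any reproducible peak at the right time. Its flaw is that neither control has waited in a vial as the samples have. Unwashed glass contributes a peak that overlaps barely retained arginine and grows with storage. If I thought only about arginine sticking to the walls, I would be guarding against an error in the wrong direction.

So I will begin with water. I will fill each candidate vial type, inject some at once, and inject others after our longest refrigerated wait. Expressing the peak as apparent arginine gives b, and a sample with true in-vial concentration C will read about 100 × b/C percent high. For less than 5% bias, C must exceed 20b.

In unwashed glass, b may be around 0.5 µmol/L at first and around 2.5 after a week. The latter would require samples above 50 µmol/L, beyond my intended range. The evidence for these sizes is limited and suppliers may differ, so my own blanks will decide.

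The procedure will specify polypropylene for every sample, standard and blank, with a note that it can give a small, stable dip. Anyone who must use glass will give it a 12-hour detergent soak, a thorough pure-water rinse and drying at 80 °C, then check it over the holding time, where the benefit is unproven.

I will dilute into a verified range, such as 1.5–30 µmol/L with a quadratic fit, and repeat standards regularly as the electrode ages. Each uninoculated medium will be run plain and with three spike levels, with a recovery target of 90–110%.

Any peak in plain medium needs a second separation, since it could be real arginine or an interferent that cells later consume. That rules out constant subtraction. Reversed-phase chromatography with a gradient of 0.4% heptafluorobutyric acid and acetonitrile, using charged aerosol detection, will serve above about 10 µmol/L.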